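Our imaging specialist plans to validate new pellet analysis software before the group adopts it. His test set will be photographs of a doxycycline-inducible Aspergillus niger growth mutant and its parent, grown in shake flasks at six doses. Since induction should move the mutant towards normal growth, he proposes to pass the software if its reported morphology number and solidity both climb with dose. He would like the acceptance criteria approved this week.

A quick verdict on these criteria could reject accurate software and pass software that smooths away real hyphae. In shake flasks, at least one such mutant partly recovers with dose while its morphology number (MN) stays flat and its solidity falls. Its pellets become larger and rounder, but lower solidity offsets lower aspect ratio, and uniform enlargement does not affect MN. An accurate program has to report that pattern when it is present.

I would revise the validation as follows.

1. Build a reference from manually checked outlines of both strains at every dose. Agree on tolerances beforehand, using the differences between two people's outlines as a guide.

2. Compare the software with the reference separately for diameter, area, aspect ratio, solidity and pelleted share of fungal area. This matters most, because measurement errors can cancel within MN just as real changes can.

3. Verify the arithmetic using MN = 2 × √area × solidity / (√π × maximum diameter × aspect ratio). A smooth circle should score close to 1.

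4. Plot each measurement against dose, with the parent at the same dose. Require the software to reproduce the reference trends, whichever way they run.

5. If solidity and aspect ratio fall together, hide the labels and view about 20 correctly outlined pellets per dose from each strain. Digitally trim the fringe with a single setting that leaves the cores intact, and measure solidity again.

6. Read the fall as outgrowth if the fringe looks more like the parent's and trimming abolishes the fall. Read it as a pellet defect if the fringe looks worse or the fall survives. How dependably this separates the two is not established, so keep it out of the pass mark. Neither outcome is a software fault.

Drop the requirement for rising scores, and accept the program if its individual measurements match the reference within the agreed tolerances.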